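The rewards have switched, yet a volunteer keeps picking the button that used to pay. Learning studies often score choices of the poorer option as exploration, so a strong habit is recorded as curiosity.

Dopamine scans have a similar weakness. Stretching a small head to a standard template leaves the target structure oversized, so a fixed quota of its brightest points captures only the core and flatters the reading. Each measure rewards an irrelevant trait.

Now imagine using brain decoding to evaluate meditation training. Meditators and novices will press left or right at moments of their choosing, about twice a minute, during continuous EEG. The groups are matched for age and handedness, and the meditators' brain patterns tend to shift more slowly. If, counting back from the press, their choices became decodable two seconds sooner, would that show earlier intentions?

Again the groups differ in something that could raise the score by itself. For habit or head size, read slowness: whatever distinguishes left from right at the press will have been present longer in a slowly changing brain. Meditators could be credited with planning that they never did.

So the result would leave the question open. Mathematical models show that lining trials up on a self-timed act can create a long climb in accuracy without predictive power, its length set by how slowly the signal forgets. Real foresight remains possible, but needs a forward test: sample the recording at regular moments, regardless of presses, and predict the next choice in unseen data. Any backward curve must also beat a simulation with that group's dynamics and randomly released presses. Beating shuffled labels is insufficient.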